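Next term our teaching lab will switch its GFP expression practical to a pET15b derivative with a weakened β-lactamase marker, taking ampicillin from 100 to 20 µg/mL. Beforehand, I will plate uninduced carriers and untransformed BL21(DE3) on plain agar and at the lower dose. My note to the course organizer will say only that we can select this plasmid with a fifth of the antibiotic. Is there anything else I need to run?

Colonies appear on ampicillin agar when cells make enough β-lactamase to survive that dose, so your plates directly test whether selection works.

Antibiotic-free induced cultures become necessary when someone credits longer selection for better plasmid retention, since this marker's retention gain in GFP cultures persists without ampicillin. Your note claims only a saving, which holds whatever causes that gain.

Run the plating as planned. If the untransformed host fails to grow at 20 µg/mL and carriers give matching counts on both agars, adopt the lower dose and send the note.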